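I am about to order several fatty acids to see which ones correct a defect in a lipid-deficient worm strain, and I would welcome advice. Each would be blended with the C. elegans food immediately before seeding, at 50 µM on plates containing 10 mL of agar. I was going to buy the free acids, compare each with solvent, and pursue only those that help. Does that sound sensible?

That screen could discard a useful lipid. Free arachidonic acid, delivered your way at 50 µM, fails to detectably rescue dauer arrest in daf-7;fat-3 animals, although methyl arachidonate reduces it. Would esters do better across your panel too? I would guess that some will, given that the advantage can extend to other fatty acids, and it costs little to start with them.

Prepare each methyl ester at 100 mM in ethanol. Combine 5 µL with one plate's bacteria just before spreading, which gives 50 µM over the agar. Use 5 µL of ethanol for controls, replicate all groups equally, and score animals of the same age. Add a known rescuing treatment if you have one, remembering that its success cannot vouch for delivery of the others.

Before eliminating a candidate, test further doses and look for it or its products in washed worms. Keep any free acid that you already know rescues your strain, and order the rest as methyl esters.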